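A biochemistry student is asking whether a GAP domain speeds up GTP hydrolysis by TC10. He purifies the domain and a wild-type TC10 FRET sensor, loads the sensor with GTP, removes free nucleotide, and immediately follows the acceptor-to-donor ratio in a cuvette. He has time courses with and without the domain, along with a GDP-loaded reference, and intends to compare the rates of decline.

**When can a cuvette measurement conceal GAP activity?**

It can do so when the cuvette holds adherent cells that have just been trypsinized. In HEK293T cells, that step alone takes overexpressed TC10 sensor from almost fully active to baseline. Cellular GAP assays therefore belong in attached cells, while the detached preparation suits a search for GEFs.

**Does that concern apply to these time courses?**

It does not. The student is measuring purified protein whose starting state he set by loading it with GTP. There are no cells in the reaction to respond to detachment, so his cuvette assay is appropriate.

**How should he reach an answer?**

He should subtract buffer background from each channel and confirm that the initial ratio lies above the GDP reference. If the curves follow a single exponential, he can fit R(t) = R_final + (R_initial − R_final) × exp(−kt) and compare k with and without the domain. A reproducibly larger k with the domain supports GAP activity, as he intended to test.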